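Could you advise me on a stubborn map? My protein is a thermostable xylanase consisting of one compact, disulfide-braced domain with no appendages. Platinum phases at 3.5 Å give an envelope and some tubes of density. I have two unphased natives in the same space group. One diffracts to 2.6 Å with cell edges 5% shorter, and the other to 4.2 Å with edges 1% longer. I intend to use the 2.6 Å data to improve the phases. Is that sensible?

Yes, go ahead with the 2.6 Å set. A contracted cell makes a risky first averaging partner when a protein has domains that can swing, because one operator then cannot superimpose the density. In that situation you would begin with the closest cell. Your xylanase is a single braced domain, so it should move as a rigid body, and the larger cell difference gives you more independent information.

Run density modification on the platinum map and draw one mask around the molecule. Check that the data sets are indexed consistently. Start with the same orientation and position relative to the symmetry axes, and refine the operator. If the molecule has shifted too far for that to converge, locate it by molecular replacement with the whole masked density.

Then average across the crystals, supplying the native amplitudes and sigmas, and extend the phases gradually towards 2.6 Å. Watch for rising correlation between the copies and better connectivity. Build when the chain is clear, and validate with Rfree. You need no intermediate crystal or separate domain searches.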